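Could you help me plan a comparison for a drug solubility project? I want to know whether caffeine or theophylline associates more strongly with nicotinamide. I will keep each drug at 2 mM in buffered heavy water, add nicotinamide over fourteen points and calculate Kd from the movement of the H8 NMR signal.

Fit each methyl signal separately as well as H8. Proton choice can reverse rankings for AMP with glycine, so check for that here. If large, plateauing shifts disagree, report each constant. If all agree, or only slight or near-linear shifts differ, fit one common Kd per drug and display the individual estimates. That approach serves proteins and cyclodextrins well, but needs independent confirmation of its accuracy for your drugs. Rerank without each proton, wherever a well-constrained curve remains. Accept a lead that persists and exceeds its uncertainty, and take any reversal to another technique.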